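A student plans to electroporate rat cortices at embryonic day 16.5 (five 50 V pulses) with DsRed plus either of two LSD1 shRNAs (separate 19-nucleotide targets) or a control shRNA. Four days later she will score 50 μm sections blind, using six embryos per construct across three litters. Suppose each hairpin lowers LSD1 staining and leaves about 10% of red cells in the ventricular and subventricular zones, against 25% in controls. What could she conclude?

In utero electroporation delivers plasmids to progenitors lining the ventricle. Over the following days, some labelled cells remain as progenitors in the ventricular and subventricular zones, while others become neurons and migrate outwards. The fraction of red cells left in those zones therefore reflects the balance between staying and leaving.

A hairpin can shift that balance by silencing an unintended gene. Here, however, two separate sequences both lower LSD1 and give the same result, and they are unlikely to share an off-target effect. The control shRNA accounts for electroporation and hairpin expression, while blind scoring across three litters guards against observer bias and an unusual litter.

Provided the difference is consistent among embryos, she could conclude that LSD1 is needed to keep the normal proportion of cells in the cortical progenitor zones, with knockdown reducing that proportion by about 60%. This supports a role in maintaining progenitors and is consistent with their premature differentiation, although her measurement is of cell position rather than cell identity.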